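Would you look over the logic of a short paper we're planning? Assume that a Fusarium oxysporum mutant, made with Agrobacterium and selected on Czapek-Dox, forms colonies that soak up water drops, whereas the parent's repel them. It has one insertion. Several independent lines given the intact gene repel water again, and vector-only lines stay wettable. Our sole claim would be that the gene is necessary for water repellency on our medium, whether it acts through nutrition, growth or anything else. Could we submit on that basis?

Collections selected on minimal medium after Agrobacterium co-cultivation can contain mutants that grow poorly on that medium by themselves. This causes trouble when authors treat the selection as proof of normal nutrition and assign a gene a dedicated role in their trait. You are claiming only necessity, with nutrition among the permitted routes. Whichever way a growth comparison came out, your sentence would remain true, so you have no need to add one.

What your claim requires is evidence that the disrupted gene is responsible, and complementation supplies it. Restoration in several independent lines argues against a chance effect of where the added copy landed. The wettable vector-only lines show that the transformation procedure does not explain the recovery.

I would build the main figure around water drops on the parent, the mutant, the complemented lines and the vector controls. Put the insertion map beside it, and state the medium, colony age and replication in the legend. Then submit with the claim as you have worded it.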